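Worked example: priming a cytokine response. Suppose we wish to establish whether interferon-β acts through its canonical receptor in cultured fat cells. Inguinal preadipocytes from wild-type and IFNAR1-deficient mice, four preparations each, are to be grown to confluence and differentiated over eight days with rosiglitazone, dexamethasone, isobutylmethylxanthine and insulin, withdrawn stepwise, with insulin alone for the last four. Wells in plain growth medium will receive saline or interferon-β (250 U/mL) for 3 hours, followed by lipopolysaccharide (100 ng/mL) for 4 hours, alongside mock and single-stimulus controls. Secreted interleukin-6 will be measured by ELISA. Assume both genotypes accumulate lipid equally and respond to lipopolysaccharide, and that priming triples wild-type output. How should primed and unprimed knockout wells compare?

Interferon-β signals through the IFNAR1 and IFNAR2 complex, so removing IFNAR1 should prevent priming while leaving lipopolysaccharide recognition by TLR4 intact. The question is whether anything else separates the wells being compared.

One possibility is that the differentiation cocktail creates a response that adipocytes matured in the animal lack. Dexamethasone and rosiglitazone can both dampen inflammatory output, but they have been absent for at least four days, and primed and unprimed wells share the same history. Both genotypes also accumulate lipid equally and respond to lipopolysaccharide. To change the answer, differentiation would have to create an IFNAR1-independent route for interferon-β, which is implausible. The culture system limits extrapolation to tissue, but the question concerns cultured cells.

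A difference that need not cancel is the baseline between genotypes. Lipopolysaccharide can induce endogenous interferon-β, and wild-type cells may also benefit from tonic interferon signalling. Knockouts lack both inputs, so their unprimed interleukin-6 output may be lower. This could distort a direct comparison of primed knockout with primed wild-type wells, but it cancels when each preparation is compared with its own unprimed wells.

Finally, the interferon stock might carry endotoxin that saline lacks. At 250 U/mL, very little protein is added, so any contamination should be negligible beside 100 ng/mL lipopolysaccharide. The interferon-only knockout wells would reveal a meaningful amount.

Primed and unprimed knockout wells should therefore secrete about the same amount of interleukin-6, with both clearly above mock, giving a priming ratio near one against about three in wild-type cells. Interferon alone should leave knockout wells at mock levels. That difference in priming ratios would show that the effect requires IFNAR1, supporting action through the canonical receptor even if the genotypes' responses to lipopolysaccharide alone differ.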